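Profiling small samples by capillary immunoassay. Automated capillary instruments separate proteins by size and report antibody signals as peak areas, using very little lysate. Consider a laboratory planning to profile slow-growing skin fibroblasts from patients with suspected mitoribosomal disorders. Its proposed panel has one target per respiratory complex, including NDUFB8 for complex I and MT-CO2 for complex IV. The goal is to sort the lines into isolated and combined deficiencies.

One subunit can give a normal signal while the complex containing it is deficient. On conventional immunoblots of skin fibroblasts with partial MRPL42 loss, MT-CO2 looks unchanged although COX4 and complex IV activity are low. Because NDUFB8 falls, a panel like this one makes a combined deficiency appear confined to complex I. A capillary peak likewise reports antibody binding to a single subunit, so changing instruments supplies no evidence of assembly or function.

Add nuclear-encoded COX4 to the panel, in a different capillary or channel from the similarly sized NDUFB8. Find the linear range for each antibody with a dilution series. Divide each peak area by the total protein signal, then calculate patient-to-control ratios for COX4 and MT-CO2 from the same lysates. A drop in COX4 alone reveals a loss that the original panel would overlook.

Since COX4 is not established as the better reporter for every mitoribosomal gene, its signal cannot clear the complex either. Reserve a cell pellet from every line for complex IV enzyme measurement, and assign categories with that result in hand.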